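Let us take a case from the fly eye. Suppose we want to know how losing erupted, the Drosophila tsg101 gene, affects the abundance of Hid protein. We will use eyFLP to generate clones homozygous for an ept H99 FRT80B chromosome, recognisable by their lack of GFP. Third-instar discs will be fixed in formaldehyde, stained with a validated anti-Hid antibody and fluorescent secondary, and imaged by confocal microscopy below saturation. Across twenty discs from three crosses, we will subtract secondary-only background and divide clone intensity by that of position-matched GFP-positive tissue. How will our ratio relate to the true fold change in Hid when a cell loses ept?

The ratio depends first on what the clones can make. H99 keeps ept mutant cells alive by deleting reaper, grim and hid itself. Because it lies on 3L with ept, recombination at FRT80B makes both homozygous. The GFP-negative cells therefore have no copies of hid, whereas their heterozygous neighbours have one and the twin spots have two.

Inherited Hid could conceivably persist, but clones generally grow for two to three days, dividing roughly every ten to twelve hours. Four to six divisions leave roughly 2 to 6% of the starting protein, even before degradation, and any inherited transcript is similarly diluted. Impaired endosomal sorting cannot preserve a meaningful pool against that dilution.

H99 might also alter regulators such as Rbf1, which influences hid transcription through E2F. That could confound other measurements, but even a large change cannot affect transcription of an absent gene.

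The ratio will thus be near zero, with a floor set by nonspecific primary antibody binding and stray light from neighbouring cells, neither of which secondary-only subtraction removes. It will be erratic where reference staining is faint, and it will carry no information about the true fold change, appearing as a loss even if removing ept normally raises Hid. The measurement needs ept clones with hid intact, protected downstream by p35 or loss of Dronc, and compared with clones carrying that protection alone. Since such undead cells can themselves accumulate Hid, young unprotected ept clones provide a useful cross-check.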